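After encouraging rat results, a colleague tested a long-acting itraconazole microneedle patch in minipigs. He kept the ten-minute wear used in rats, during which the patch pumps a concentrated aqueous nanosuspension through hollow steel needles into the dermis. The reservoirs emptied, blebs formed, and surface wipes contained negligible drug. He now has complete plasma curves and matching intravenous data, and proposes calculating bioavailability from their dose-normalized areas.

His analysis is appropriate. Carrying over a rat wear time becomes risky when solid tips rich in poorly soluble drug must hydrate and detach, which can take days in living minipigs. Here the drug entered as a suspension through steel needles, so it was already in the skin when the patch came off. Longer wear would add nothing.

He should divide the area under the patch plasma curve by its dose, then divide that result by the corresponding intravenous ratio, and report bioavailability with the variation between animals.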